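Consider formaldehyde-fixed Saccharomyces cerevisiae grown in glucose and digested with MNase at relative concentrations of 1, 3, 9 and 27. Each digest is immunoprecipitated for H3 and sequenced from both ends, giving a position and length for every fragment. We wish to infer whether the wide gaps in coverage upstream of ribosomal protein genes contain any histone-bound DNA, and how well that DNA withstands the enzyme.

At the lowest dose, stable nucleosomes yield mainly 140–200 bp fragments, while fragile ones, already cut internally, yield shorter pieces. Ignoring longer fragments, let S(x) and M(x) be the short and mononucleosomal profiles, each normalized to its own total. If f is the short fraction, combined coverage is

C(x) = f·S(x) + (1 − f)·M(x).

At a fragile site, M is near zero, so the usual window shows a gap. C is then about f·S, and with f at a few percent, it shows a gap too. Removing the factor f restores the peak, so we compute

S(x) = 10⁶ × (fragments under 140 bp at x) / (all fragments under 140 bp).

Accessible ordinary nucleosomes also shed short pieces. We therefore require at least five fragments, and either no overlapping ordinary nucleosome or S ≥ 4M.

More enzyme destroys fragile particles and breaks into stable ones, so S must fall at true sites. We fit log2(S + p) = a + b·log2(dose), with p the median of sample medians. Strongly negative b, after GC correction, indicates instability, though it does not measure absolute occupancy.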